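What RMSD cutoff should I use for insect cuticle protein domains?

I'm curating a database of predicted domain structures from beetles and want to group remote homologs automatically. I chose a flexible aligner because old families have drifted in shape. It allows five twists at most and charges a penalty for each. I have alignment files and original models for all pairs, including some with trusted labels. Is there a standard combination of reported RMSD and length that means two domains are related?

**Best answer**

You will have to train your own cutoff, but first change which RMSD goes into it. Use the value from a single rigid fit of the residues your aligner paired.

The twists that accommodate drift in real families also accommodate strangers. Most domains have some short segments in common, and letting those move independently erases much of the difference in their packing. Your unrelated pairs therefore get far lower RMSDs too, and the two classes overlap more. A five-twist limit with a penalty still permits this.

For each alignment, extract the N residue pairs and ignore the per-fragment matrices. Try to get the pairs before any last step that extends the alignment under a rigid distance cutoff, because that alters both of your features. Look up the Cα coordinates in your original models, and center each set on its own mean. Calling those column vectors aᵢ and bᵢ, compute:

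H = Σ bᵢaᵢᵀ
U, S, Vᵀ = SVD(H)
R = V diag(1, 1, det(VUᵀ)) Uᵀ
RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N)

Include every pair, however badly it fits. Your numbers should generally come out above the twisted ones. If they are identical for alignments with twists, check that you haven't loaded bent models.

Next, try a range of slopes m in s = RMSD − mN. For each, find the cutoff below which, say, 90% of your training homologs fall. Keep the combination that excludes the most unrelated pairs.

I can't promise a particular gain for predicted beetle structures. Set aside whole superfamilies and see how many negatives each kind of RMSD rejects at equal sensitivity. Report sequence-similar decoys separately, since random pairs make performance look too good.

Before merging groups, remember that this is unproven for unrelated proteins with the same fold. It can also split real families with large hinge movements, so look at those and consider scoring each domain alone.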